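When does a negative result mean that nothing is there? In hybrid fruit flies, ovary regions full of early germ cells can stain blank. The customary antibody sees just one parent species' Vasa protein, and those cells detectably express only the other's. Controls from the first species stain beautifully.

Peptide researchers have their own version. They identify β-sheets by an X-ray peak at 4.8 Å, but some fibrils give none, possibly owing to how their strands pack. Infrared measurements and electron microscopy establish what is really there. Each routine test covers fewer forms of its target than its users suppose.

The same question belongs in our review of routine blots.

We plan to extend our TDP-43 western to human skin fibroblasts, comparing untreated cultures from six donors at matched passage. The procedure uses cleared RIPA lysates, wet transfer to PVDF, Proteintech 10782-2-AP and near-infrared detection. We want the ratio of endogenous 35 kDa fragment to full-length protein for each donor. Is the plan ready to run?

The ratio needs two forms to be detected, and a strong parent band, like the fly control or conventional fibril, validates only one. If the fragment escapes, ratios will read low and donors may look falsely alike.

A pilot is needed. In neuroblastoma cells and stem-cell-derived neurons, this antibody can miss basal fragment despite its overlapping immunogen. The cause is unknown and reports are mixed. Abcam ab57105 can detect it in neuroblastoma cells, but for fibroblasts both the problem and the remedy remain suspicions.

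1. Run one fibroblast lysate on duplicate blots, with neuroblastoma lysate alongside.
2. Probe one with ab57105 at 1:1,000 overnight at 4°C and the other with the polyclonal, using matching secondaries.
3. Include TDP-43 knockdown, which should diminish the true fragment.
4. Proceed with an antibody only if its fragment band would stay measurable at less than half strength.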